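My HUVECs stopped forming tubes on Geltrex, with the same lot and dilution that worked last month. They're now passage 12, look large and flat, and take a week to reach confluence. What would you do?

I'd thaw an earlier vial. Large, flat, slow HUVECs at passage 12 are almost certainly senescent, and extra VEGF or different Geltrex won't bring them back.

1. Recover passage 2 to 4 cells, or buy a pooled-donor vial, in fresh complete EGM-2. Seed at 2,500 to 5,000 cells per cm², feed every two days and split at 70 to 80% confluence.
2. Freeze plenty of vials at the first or second split, and run assays by passage 6.
3. After one recovery passage, coat a chilled 96-well plate with 50 µL of Geltrex per well, preferably undiluted, and set it for 30 minutes at 37 °C.
4. Add 10,000 to 15,000 cells per well in complete medium, running the old cells alongside. Image at 4 to 6 hours and again around 16 hours, as networks often collapse after a day.

If only the young cells form tubes, you have your answer and can discard the old ones. If both fail, try a fresh Geltrex aliquot, since repeated thawing or warming can spoil a good lot. If the young cells also grow slowly, replace the medium and supplements and test for mycoplasma.

Treat any recent results from the old cells cautiously, because senescence also changes their inflammatory signalling and barrier behaviour.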